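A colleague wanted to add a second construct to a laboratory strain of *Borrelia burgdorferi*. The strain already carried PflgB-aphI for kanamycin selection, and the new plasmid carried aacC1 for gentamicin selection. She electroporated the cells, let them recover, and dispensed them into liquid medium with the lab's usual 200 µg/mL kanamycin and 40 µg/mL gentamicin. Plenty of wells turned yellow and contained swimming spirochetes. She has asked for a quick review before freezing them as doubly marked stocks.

These cultures cannot yet be called transformants. PflgB-aphI alone can lift the minimum inhibitory concentration (MIC) of gentamicin from roughly 20 to 80 µg/mL, so her parent may grow at 40 µg/mL without taking up anything. She needs at least 80 µg/mL gentamicin, with kanamycin unchanged at 200 µg/mL, and should establish the exact dose as follows.

1. Grow the actual aphI parent, a strain with neither marker, and a known aacC1 strain.
2. Set up twofold gentamicin dilutions spanning the usual dose, in duplicate or more. Each well receives 100 µL of double-strength drug and 100 µL of culture at 20,000 cells/mL.
3. Incubate at 34°C in 5% CO2 for at least four days, then examine five or more dark-field views per well. A single motile spirochete counts as growth.
4. Incubate for several more days and look for orange or yellow medium. The MIC is the lowest concentration that remains red and has no motile cells.
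5. Pick a dose that reaches the parent's MIC but stays far below that of the aacC1 strain, which should tolerate several hundred µg/mL. Doubling the parent's MIC, for example to 160 µg/mL, allows for the larger inoculum and longer incubation of a selection, although that margin is unvalidated.

She should then passage her candidates beside the parent at the chosen dose and test the survivors for the new construct by PCR. Only confirmed cultures belong in the freezer. Any repeat transformation needs a no-DNA control at the same density, kept for the whole selection.

The suggested doses rest on limited evidence from liquid culture in one noninfectious background and have not been validated in sequential transformations. In future she should titrate before electroporating, and again whenever she changes the background or cassette or moves to semisolid medium.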